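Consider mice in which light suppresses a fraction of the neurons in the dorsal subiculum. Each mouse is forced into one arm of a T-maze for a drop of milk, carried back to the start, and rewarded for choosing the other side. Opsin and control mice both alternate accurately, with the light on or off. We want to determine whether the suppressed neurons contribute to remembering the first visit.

A correct choice needs only one usable record of the sample: its place, its direction, or the arm's own smell, look, and feel. On a stationary maze these agree. Weakening spatial memory can therefore leave accuracy unchanged.

It follows that arm identity must become uninformative. Wiping reduces only odor, so we must move the arms between sample and choice. Turning a T would displace the start, so we need a symmetrical cross, always releasing from south and blocking north.

A constant 180° turn would make the previously visited arm always correct. Hence we mix 90° and 180° turns in both directions, balanced and unpredictable, and reward the room location opposite the sample.

Surprise could also cause errors, so standard training is followed by at least four rotation sessions without light. We then test both tasks, light on and off, with equal handling and delays near 10 seconds.

The deficit is the group-by-light interaction, and specificity to rotation requires a further interaction with task. Direction remains usable throughout. This reasoning extends limited rat evidence, so first verify that control mice stay well above chance.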